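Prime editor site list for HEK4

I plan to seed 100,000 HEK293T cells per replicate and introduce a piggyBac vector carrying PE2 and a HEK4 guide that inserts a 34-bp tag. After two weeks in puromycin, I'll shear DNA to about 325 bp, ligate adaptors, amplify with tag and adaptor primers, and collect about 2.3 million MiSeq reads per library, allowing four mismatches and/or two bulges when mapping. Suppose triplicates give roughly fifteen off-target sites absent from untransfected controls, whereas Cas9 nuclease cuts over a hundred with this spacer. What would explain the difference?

A shorter list could reflect either a more selective enzyme or a less sensitive assay. Sequencing depth is one possible limit, but these libraries are enriched for tag junctions, so the reads are not spread across the genome. The on-target site will consume many, as will the integrated vector, whose guide cassette also contains the tag. Even if those together took 95% of reads, over 100,000 would remain. A microgram of input DNA represents only roughly 300,000 haploid genomes, so very rare events are limited by the number of tagged molecules recovered as well. Deeper sequencing might add a few marginal sites, but is unlikely to turn fifteen into a hundred.

The enzymes, meanwhile, have quite different requirements. Cas9 nuclease needs only to bind and cleave, and the GC-rich HEK4 spacer tolerates many mismatches. PE2 must nick the site, anneal the released DNA end to the guide's primer binding site, reverse transcribe the whole tag, and have the new flap incorporated, which is favoured by downstream homology. Off-target loci often match poorly at the priming or homology step, and an unproductive nick is usually resealed without a trace.

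The likeliest explanation is therefore the greater specificity of prime editing: these additional pairing requirements allow tag writing at only a subset of the sites that Cas9 can cut. The fifteen or so loci are credible off-target candidates for this guide, whose editing frequencies can be measured by targeted amplicon sequencing.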